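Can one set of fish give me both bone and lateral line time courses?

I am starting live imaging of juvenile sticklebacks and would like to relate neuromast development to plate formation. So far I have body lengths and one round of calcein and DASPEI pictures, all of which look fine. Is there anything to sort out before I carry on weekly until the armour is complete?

Best answer: Yes, split your animals into two cohorts now. Calcein tolerates weekly use for around two months, but DASPEI reportedly stops labelling dependably when a fish receives it repeatedly. Later counts could fall short, and since a plate's first neuromast normally vanishes from view, you could mistake dye failure for development.

Keep your existing pictures as first-exposure data. For plates, house a small cohort individually and use only 0.2% calcein, for 10 minutes each week, washing twice before imaging under light anaesthesia.

For neuromasts, take fish that have never had DASPEI at every time point. Apply calcein, wait a day or two, and give 0.025% DASPEI for 15 minutes. Rinse them, take your pictures and retire them. Line these fish up by plate number and compare plate presence with neuromast position in each segment. That yields a sequence inferred across animals.

The problem is poorly documented and labs report mixed outcomes, so test it locally. Before trusting individual neuromast histories, compare restained fish with first-time, stage-matched siblings right through to your final week.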